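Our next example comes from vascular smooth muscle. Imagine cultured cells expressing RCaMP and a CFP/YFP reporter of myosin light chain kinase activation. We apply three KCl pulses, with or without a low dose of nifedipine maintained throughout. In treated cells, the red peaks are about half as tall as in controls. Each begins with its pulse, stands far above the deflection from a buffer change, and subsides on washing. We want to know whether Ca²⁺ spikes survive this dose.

They do, and the red channel is enough to show it. Ask yourselves when it would not be enough. A drug that weakens Ca²⁺ entry can push spikes below the useful range of an indicator with micromolar affinity. The trace then looks flat whether the spikes are small or absent. To separate those possibilities, we would pair RCaMP with the more sensitive YC-Nano50 in parallel cells without the kinase reporter.

Here, though, all three peaks remain plainly visible under nifedipine. We have no missing signal to explain, so we carry on with the ordinary analysis.

Remove the background and express each trace as F/F₀, where F₀ is the resting intensity. Set a threshold above the buffer-change response, and count the rises that cross it during a pulse and then recover. Use that threshold for treated and control cells alike.

We report that spikes persist with smaller fluorescence peaks. We do not say that the Ca²⁺ rise was halved, because fluorescence depends nonlinearly on concentration and these traces are uncalibrated.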